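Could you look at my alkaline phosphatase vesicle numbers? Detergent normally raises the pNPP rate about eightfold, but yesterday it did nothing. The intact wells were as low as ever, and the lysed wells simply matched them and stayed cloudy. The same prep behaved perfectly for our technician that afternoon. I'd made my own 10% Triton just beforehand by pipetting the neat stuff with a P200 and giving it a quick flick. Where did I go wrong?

Your Triton stock was almost certainly far weaker than 10%. Neat Triton is so viscous that a P200 draws it short, much of it stays in the tip, and the rest sinks as a gel that a flick won't dissolve. The cloudy wells show that the vesicles never lysed, and your technician's result clears the prep.

Remake it by weighing 1.0 g into a tube and bringing it to 10 mL with water, or use 1.07 g if your protocol means v/v. Rotate it for 30 to 60 minutes, warming to about 37 °C if needed, until no gel or streaks show against the light.

To confirm, run vesicles with buffer alone, your new stock and the technician's stock. Both detergent wells should clear within a few minutes and give your usual eightfold rise. Yesterday's tube may have dissolved overnight, so it could now work despite having been the culprit.

If only the technician's stock works, check that you're using the same bottle and concentration. If neither works in your hands, compare your addition volumes and mixing. A final 0.1 to 0.5% is usually enough, with more needed for concentrated lipid. Mix gently, since bubbles spoil the 405 nm reading, and check that the wells have cleared before adding pNPP.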